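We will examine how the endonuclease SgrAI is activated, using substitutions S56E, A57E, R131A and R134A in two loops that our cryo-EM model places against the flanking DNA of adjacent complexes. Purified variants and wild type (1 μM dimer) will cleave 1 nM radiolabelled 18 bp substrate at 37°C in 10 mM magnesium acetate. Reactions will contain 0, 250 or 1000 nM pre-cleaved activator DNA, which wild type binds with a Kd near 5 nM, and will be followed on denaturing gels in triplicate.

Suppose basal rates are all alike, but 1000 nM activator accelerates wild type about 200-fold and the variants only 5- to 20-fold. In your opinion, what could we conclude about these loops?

The main alternative to consider is that the substitutions weaken binding to the activator itself. All four make the protein more negative, and a variant that never loaded activator would resemble one that could not contact its neighbours. Your concentrations leave a wide margin, though. Treating binding as roughly one-to-one, 1 μM dimer and 1000 nM activator give about 93% occupancy at a Kd of 5 nM, 80% at 50 nM and still 50% at 500 nM. Even allowing for assembly depending steeply on the concentration of loaded complexes, a 10- to 40-fold loss of stimulation would probably require affinity to fall by a hundredfold or more. That is unlikely for four separate substitutions in loops modelled against a neighbour's DNA, particularly when each variant still cleaves the same recognition sequence normally. A direct binding measurement would confirm it.

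Misfolding or a damaged active site is also a poor explanation. Either would have to be severe to account for this loss, yet basal rates are unchanged.

I would conclude that both loops are important for DNA-stimulated activation, while the residues tested are dispensable for basal cleavage. Losing positive charge at R131 or R134, or adding negative charge at positions 56 or 57, should weaken contacts with the phosphate backbone, so the results support your model in which these loops grip adjacent complexes' flanking DNA and stabilise the activated assembly. The remaining 5- to 20-fold stimulation suggests that each substitution weakens this interface without abolishing it, although rates alone cannot separate reduced assembly from reduced activation once assembled.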